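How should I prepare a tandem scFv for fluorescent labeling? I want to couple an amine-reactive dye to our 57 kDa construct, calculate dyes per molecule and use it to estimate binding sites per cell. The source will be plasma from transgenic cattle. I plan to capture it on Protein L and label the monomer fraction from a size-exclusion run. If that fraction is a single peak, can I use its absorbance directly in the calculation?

Best answer: That absorbance will include cow protein, and your dye will label cow protein too. Protein L is listed as not binding bovine immunoglobulin, but a tandem scFv captured from this plasma arrives with bovine IgG, albumin–product complexes and kappa chain.

Before labeling, add a Protein G pass. It is easily overlooked for an Fc-free product, but here you want the resin to hold the IgG and let your protein go. Neutralize the acid eluate from Protein L, exchange it into PBS at pH 7.2, apply it to Protein G and save the flow-through. That removes most IgG. Product loss at this step isn't established, so measure your recovery before weighing out dye. Next, run Superdex 200 to obtain monomer with little albumin.

Even then, a kappa-chain species with an apparent size around 50 kDa on nonreducing gels stays with your monomer. Your dye-to-protein ratio will therefore be an average over a mixture. Label after both cleanup steps, and report the sites per cell as an estimate based on that average.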